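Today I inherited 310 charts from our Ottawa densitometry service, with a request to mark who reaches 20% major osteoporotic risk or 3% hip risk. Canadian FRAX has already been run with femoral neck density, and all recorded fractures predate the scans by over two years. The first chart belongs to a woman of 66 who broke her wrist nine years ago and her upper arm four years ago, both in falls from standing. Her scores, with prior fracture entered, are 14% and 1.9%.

She looks below both cutoffs, but FRAX would score her identically with just one break, and repeated fractures carry extra risk. Two qualifying fractures mean I multiply major risk by 1.3 and hip risk by 1.7. That gives 18.2% and 3.2%, so she crosses on hip risk. In the other charts, a single clinical vertebral fracture gets only the 1.3 on major risk, and a single hip fracture gets nothing. I will keep both columns and call her borderline, since 1.7 is uncertain and may be generous for exactly two.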